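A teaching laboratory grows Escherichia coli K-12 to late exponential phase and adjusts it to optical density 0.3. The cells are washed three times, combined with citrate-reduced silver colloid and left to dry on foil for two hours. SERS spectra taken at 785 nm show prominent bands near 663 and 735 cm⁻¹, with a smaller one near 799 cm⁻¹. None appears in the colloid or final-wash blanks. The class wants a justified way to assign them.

Begin with the source of the signal. Only molecules on or very near silver are strongly enhanced, so approximately S(ν) = b(ν) + Σ aᵢRᵢ(ν). Here b is the background, Rᵢ is the spectrum of compound i on this colloid, and aᵢ is a non-negative weight reflecting its surface coverage.

Next, decide which compounds belong in the sum. Washing removes the medium, while drying appears to add whatever the cells contained. For a pyocyanin producer such as Pseudomonas aeruginosa, this requires a pigment term, which may dominate in late exponential phase even when the broth is pale. Omitting it would force pigment bands onto nucleobases.

E. coli K-12 makes neither pyocyanin nor a comparable secreted pigment, so that term is zero. The sum reduces to the customary nucleobases and related metabolites, and no search for a pigment's timing is needed.

Subtract the background, fit nucleobase standards with non-negative weights and inspect the residual. With a good fit, assign 663, 735 and 799 cm⁻¹ to guanine-, adenine- and uracil-related compounds respectively.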